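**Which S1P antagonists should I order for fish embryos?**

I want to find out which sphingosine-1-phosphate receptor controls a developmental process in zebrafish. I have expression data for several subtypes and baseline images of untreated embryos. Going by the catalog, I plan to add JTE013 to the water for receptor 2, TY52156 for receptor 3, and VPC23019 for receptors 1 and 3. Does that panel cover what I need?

**Best answer:** Catalog selectivities describe mammalian receptors and can mislead in zebrafish. In embryo water, expect 100 µM TY52156 to act selectively on S1pr1, while 50 µM VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. Don't expect 50 µM JTE013 to rescue S1pr2 overexpression. Your panel could therefore implicate the wrong subtype.

The evidence is limited, so check it yourself. Inject each zebrafish receptor's mRNA separately into one-cell embryos, apply drug or vehicle from 5.5 to 24 hours post fertilization, and count affected embryos. Choose the drug and dose that rescue only your intended receptor's phenotype.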